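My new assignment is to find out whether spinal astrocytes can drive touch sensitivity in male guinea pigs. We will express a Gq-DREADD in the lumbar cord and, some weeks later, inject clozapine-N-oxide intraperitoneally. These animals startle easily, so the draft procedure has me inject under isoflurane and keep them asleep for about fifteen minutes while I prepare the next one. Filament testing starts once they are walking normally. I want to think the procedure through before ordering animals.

A threshold measured in an alert animal can depend on the state it was in when its astrocytes were activated. Male rats become mechanically hypersensitive after awake dosing, yet show no change after dosing untouched under brief, deep isoflurane. The difference seems to come from the touch and movement they miss while unconscious. That fits the synaptic physiology, since under anesthesia activation alone weakens C-fiber synapses and activation with touch-fiber stimulation strengthens them.

I cannot assume that guinea pigs follow rats, but a null result from the draft procedure would be uninterpretable. Normal walking at testing would not reassure me, nor would equally anesthetized controls.

I will habituate the animals to handling and start with a small pilot. DREADD and control-vector animals will all get clozapine-N-oxide, half of each group awake and free to move, and half under the drafted anesthesia. I will compare von Frey changes from baseline at about 1.5 and 4.5 hours. The main experiment will use awake dosing unless handling proves impractical and the pilot shows hypersensitivity surviving the isoflurane.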